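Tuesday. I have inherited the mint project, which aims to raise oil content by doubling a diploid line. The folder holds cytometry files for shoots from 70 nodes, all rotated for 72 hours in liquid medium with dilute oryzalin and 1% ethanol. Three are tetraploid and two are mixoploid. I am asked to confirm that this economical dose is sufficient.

What would those nodes have done without oryzalin? Agitation with solvent can give doubled shoots by itself, even from axillary buds. I have no dependable rate for mint, but a few percent would explain this entire folder.

I need a fresh run with 70 treated nodes and 70 receiving only ethanol, handled alike throughout. I'll record deaths and measure ploidy in one shoot from every survivor. The number to report is treated minus control tetraploid yield, with its confidence interval. Until then, I can't call the dose either effective or useless.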